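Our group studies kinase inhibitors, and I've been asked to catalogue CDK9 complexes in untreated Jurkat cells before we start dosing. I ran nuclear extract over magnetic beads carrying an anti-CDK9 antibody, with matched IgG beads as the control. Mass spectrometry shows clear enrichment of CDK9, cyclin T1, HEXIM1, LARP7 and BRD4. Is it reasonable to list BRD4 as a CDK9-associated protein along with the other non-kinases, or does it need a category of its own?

List it with the others as CDK9-associated.

BRD4 does need different handling when the bait is an immobilized kinase inhibitor. Such compounds can engage bromodomain pockets themselves, so finding CDK9 in the eluate doesn't establish that it brought BRD4 along. On those beads, joint enrichment of BRD2, BRD3 and BRD4 earns a provisional direct-binder label, followed by competition experiments.

Your bait is an antibody, and the cells were untreated. There is no inhibitor on the beads for a bromodomain to grip, so that route of capture is absent. BRD4 is well known to bind CDK9-cyclin T through its C-terminal motif, and cyclin T1, HEXIM1 and LARP7 are also just what a successful CDK9 immunoprecipitation should contain.

Score the proteins against your IgG control, apply your normal replicate and significance criteria, and report those that pass as co-immunoprecipitating with CDK9. As with any such experiment, this doesn't show that they all touch the kinase or belong to one complex. There is no reason to add a bromodomain competitor before finishing your catalogue.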